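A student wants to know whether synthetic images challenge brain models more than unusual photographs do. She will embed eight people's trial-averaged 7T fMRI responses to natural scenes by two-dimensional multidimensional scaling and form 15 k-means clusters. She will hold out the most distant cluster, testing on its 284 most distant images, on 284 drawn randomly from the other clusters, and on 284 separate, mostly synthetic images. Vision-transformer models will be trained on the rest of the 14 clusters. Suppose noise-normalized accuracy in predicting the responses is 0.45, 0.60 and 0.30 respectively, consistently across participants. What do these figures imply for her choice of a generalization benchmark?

If this benchmark choice later proved wrong, the step I would revisit is selecting photographs by the responses being predicted. Agreement across participants wouldn't expose that, since all undergo the same selection. An extreme cluster can contain extreme noise, and it spans a narrower range of the dominant, easily predicted response dimensions. Either could lower accuracy without the photographs being intrinsically harder.

Noise should have limited influence on an embedding built from many voxels and averaged trials. Range restriction is more plausible and could explain some of the fall from 0.60 to 0.45. However, the synthetic images weren't selected on their responses, and both effects would tend to depress the unusual photographs' score. To create the ranking she cares about, selection would instead have to inflate that score by 0.15 relative to the synthetic set. That is unlikely when the whole cluster is withheld from training and accuracy is noise-normalized.

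The figures therefore support the mostly synthetic set as the more demanding benchmark for these models. It lowers accuracy by 0.30 from the ordinary-scene baseline, against 0.15 for unusual photographs. She should use it as her main stress test, keeping the random scenes as the baseline and the distant cluster as a milder test.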